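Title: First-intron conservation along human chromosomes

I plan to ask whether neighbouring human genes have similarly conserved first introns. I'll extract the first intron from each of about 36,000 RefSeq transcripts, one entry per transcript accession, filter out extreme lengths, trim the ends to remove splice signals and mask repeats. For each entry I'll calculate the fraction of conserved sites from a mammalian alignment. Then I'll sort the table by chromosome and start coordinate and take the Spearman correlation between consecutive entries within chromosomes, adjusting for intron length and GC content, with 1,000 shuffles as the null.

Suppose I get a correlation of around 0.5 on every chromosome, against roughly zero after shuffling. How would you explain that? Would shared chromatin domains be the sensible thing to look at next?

RefSeq gives each isoform its own accession, and isoforms often share a first intron. With 36,000 transcripts from roughly 20,000 genes, sorting by coordinate puts many identical or overlapping introns next to each other. Perhaps a third of your consecutive pairs could be an intron compared with itself.

That alone could produce much of a 0.5 correlation on every chromosome. Adjusting for length and GC leaves duplicates identical, while shuffling separates them and gives zero.

Chromatin domains would therefore be premature. Keep one first intron per gene, remove overlapping intervals and rerun. Expect a much smaller correlation. If some survives and decays with genomic distance, then compare pairs within and across domain boundaries.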